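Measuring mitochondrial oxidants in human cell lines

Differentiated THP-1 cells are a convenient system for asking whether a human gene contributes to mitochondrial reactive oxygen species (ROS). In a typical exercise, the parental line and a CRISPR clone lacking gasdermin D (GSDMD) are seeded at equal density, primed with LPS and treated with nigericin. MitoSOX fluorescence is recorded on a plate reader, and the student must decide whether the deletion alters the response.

The customary analysis compares fluorescence per well, which assumes that equal seeding means equal cell numbers at the end. Parental cells, however, rupture by pyroptosis and stop contributing, while the clone persists longer. A half-empty well of cells twice as bright looks just like a full one. Reading early may miss the response, and selecting dye-excluding cells removes those with open pores.

The remedy is glycine, which holds back rupture while GSDMD pores continue to act.

1. Plate both lines with and without nigericin, each with and without glycine. Reserve wells for complete lysis.
2. Add 5 mM glycine an hour before nigericin, and include it in every later solution for those wells, including stain, wash and reading buffer.
3. Assay supernatant lactate dehydrogenase (LDH) before staining. Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). **Proceed only if glycine brings parental release close to that of the clone.** SYTOX cannot show this because it enters through pores.
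4. Six hours is a general starting endpoint, but nigericin acts quickly. Reduce the time or dose if release stays unequal.
5. Stain with 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm.
6. Subtract blanks and divide by unstimulated wells of the same line and glycine condition. Test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.

A parental excess that appears under glycine supports a GSDMD contribution that lysis had hidden. Equality with matched LDH argues against a large contribution at that time.

Confirm similar cell counts, an unchanged baseline in glycine, and a reduced response with 20 µM MitoTEMPO given an hour before stimulation. Image some wells for nuclear dye, since protected cells may remain permeable and have depolarized mitochondria.

Support for this approach is limited and comes from mouse macrophages, so the LDH check is essential in THP-1 cells. Glycine does not correct detachment or apoptosis, nor does it separate direct mitochondrial injury from the effects of surface pores.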